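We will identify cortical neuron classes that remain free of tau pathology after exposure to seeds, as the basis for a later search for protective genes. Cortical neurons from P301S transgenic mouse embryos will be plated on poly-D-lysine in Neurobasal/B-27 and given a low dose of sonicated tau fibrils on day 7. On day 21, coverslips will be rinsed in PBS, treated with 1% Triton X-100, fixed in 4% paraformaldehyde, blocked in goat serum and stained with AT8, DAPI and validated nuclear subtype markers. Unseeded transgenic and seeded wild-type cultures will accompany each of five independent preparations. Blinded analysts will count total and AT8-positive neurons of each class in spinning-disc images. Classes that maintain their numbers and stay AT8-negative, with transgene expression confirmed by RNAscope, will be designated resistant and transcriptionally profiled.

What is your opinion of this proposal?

I first want to know what could make a susceptible neuron look negative. Fourteen days should be enough for seeded inclusions to develop in P301S cultures, so the timing seems reasonable. RNAscope addresses classes that lack transgene expression, while class counts against unseeded cultures should expose substantial death or detachment. The nuclear markers are validated, and serious extraction of them should be apparent in the controls.

The low dose could matter for rare classes. If roughly 5% of neurons develop inclusions, twenty cells would all be negative about a third of the time, whereas two hundred almost never would. Five preparations should supply enough cells for most classes, so I would keep the dose.

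The order of detergent and fixative troubles me more. At 1%, Triton is roughly sixty times above its critical micelle concentration and will open unfixed membranes almost immediately. Soluble proteins can then leave a cell body within seconds to minutes, before any crosslinking begins. Large fibrils stay behind, but much of the soluble phosphorylated tau and small oligomers will wash away. That is useful for counting insoluble inclusions, yet a class that accumulates abnormal soluble tau would keep its numbers, express the transgene and appear AT8-negative. It would meet every criterion for resistance while carrying pathology, although labs report mixed results on whether seeded neurons build up soluble AT8 signal that extraction hides. Neither control would reveal this, because both undergo the same extraction.

I am fairly confident that the proposal risks mistaking an absence of insoluble inclusions for freedom from tau pathology, although I cannot say how many classes would be affected. Before profiling, I would make one addition: sister coverslips fixed before permeabilisation, with AT8 intensity compared between seeded and unseeded transgenic neurons of each class. That comparison matters because young neurons carry some AT8 signal normally. I would designate a class resistant only if it lacks inclusions after extraction and shows no seed-induced increase when fixed first.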